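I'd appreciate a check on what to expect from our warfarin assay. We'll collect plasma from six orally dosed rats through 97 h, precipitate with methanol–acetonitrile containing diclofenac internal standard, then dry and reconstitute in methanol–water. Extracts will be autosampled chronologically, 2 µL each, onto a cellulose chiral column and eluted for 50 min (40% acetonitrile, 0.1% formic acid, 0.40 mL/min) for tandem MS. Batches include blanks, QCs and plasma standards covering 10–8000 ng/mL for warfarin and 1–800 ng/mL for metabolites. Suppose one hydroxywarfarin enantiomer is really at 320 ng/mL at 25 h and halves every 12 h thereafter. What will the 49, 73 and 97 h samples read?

The samples are 24 hours apart, which is two half-lives, so each should contain a quarter as much as the one before. Starting from 320 ng/mL, that gives 80, 20 and 5 ng/mL. All lie within your metabolite calibration range, and the last is five times the lowest standard. Because the plasma standards go through the same extraction, no correction for drying or reconstitution is needed.

With concentrated samples injected ahead of dilute ones, it is reasonable to wonder whether carryover would lift the tail of the curve. What matters is the concentration of that same analyte in the preceding injection, and in chronological order it is only four times higher. Taking 0.1% as a rough figure for carryover, the 73 h sample would add 0.02 ng/mL to the 97 h sample, an error of 0.4%. Even a poor 1% would add only 0.2 ng/mL, or 4%, which is within ordinary assay scatter. A 15% bias would require nearly 4% carryover, and that would be unmistakable as about 30 ng/mL in a blank following your top standard. Carryover will not meaningfully change this series.

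Expect readings of about 80 ng/mL at 49 h, 20 ng/mL at 73 h and 5 ng/mL at 97 h, each within roughly 10–15%, reproducing the 12-hour half-life.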